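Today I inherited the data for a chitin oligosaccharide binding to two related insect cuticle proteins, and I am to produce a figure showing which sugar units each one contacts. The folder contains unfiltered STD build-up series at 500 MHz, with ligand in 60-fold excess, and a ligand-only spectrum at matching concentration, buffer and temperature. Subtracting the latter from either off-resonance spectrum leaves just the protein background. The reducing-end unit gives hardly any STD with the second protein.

The standard treatment sets the strongest STD to 100% and reads weak effects as little contact, and its flaw is that it assumes every proton remains observable. If exchange with a protein selectively broadens a bound residue, that residue can drop out and shift the apparent epitope elsewhere. I would then have to mark it as probably involved and abandon percentages for that protein.

Could that explain my quiet reducing end? A broadened ligand peak would fail to cancel against its sharp free counterpart, leaving an obvious residual. Both subtractions leave only protein background, so the ligand's widths and heights are intact. The weak effect is a valid measurement.

I will therefore do the normal analysis. For each resolved proton I will calculate (I_off − I_on)/I_off, fit its build-up, and use the initial slope to reduce longitudinal relaxation bias. Then I will normalize within each protein and draw the maps side by side. The caption can say that the reducing end appears to make little contact with the second protein.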